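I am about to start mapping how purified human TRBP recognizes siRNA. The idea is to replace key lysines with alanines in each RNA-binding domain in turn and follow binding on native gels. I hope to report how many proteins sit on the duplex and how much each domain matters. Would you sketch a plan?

Build the plan around gel filtration, because counting bands won't count proteins. These weakened TRBP mutants give just one band, but it runs behind wild type, and the complex expands with increasing protein.

Alongside your gels, combine 300 nM siRNA with each variant, including wild type, at 330, 650 and 1,300 nM. Separate on Superdex 200 in 150 mM NaCl, with RNA-only and protein-only controls. Convert Kd ratios to energies only where stoichiometries agree. Otherwise, tabulate size and apparent Kd together, claiming neither 1:1 binding nor a domain's contribution.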